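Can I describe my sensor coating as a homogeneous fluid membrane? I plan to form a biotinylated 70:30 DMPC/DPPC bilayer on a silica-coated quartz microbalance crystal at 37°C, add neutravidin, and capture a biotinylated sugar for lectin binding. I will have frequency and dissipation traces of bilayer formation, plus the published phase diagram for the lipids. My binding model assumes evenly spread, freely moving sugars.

Test the membrane with neutravidin already attached, at 37°C, before describing it that way. Your traces average over the crystal, and the phase diagram describes lipid without protein. On a wafer, this mixture looks uniform when bare but gains unidentified features under 300 nm across after neutravidin binds. The imaging is limited, and your silica needs its own check.

Make your mixture and a DMPC reference on matching silica, with equal biotin fractions. Add labelled neutravidin and confirm similar loading by fluorescence. Photobleach replicates, then compare both the diffusion coefficient and the mobile fraction. Recovery alone can mislead you: on glass, this mixture recovers completely while diffusing about 15% more slowly than a fully fluid bilayer.

Since your model also assumes an even spread, take atomic force microscopy images before and after coupling.

If either mobility measure falls short by more than replicate scatter, move well inside 80–100% DMPC and recheck. Write "homogeneous" only if the images of the coated surface support it.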